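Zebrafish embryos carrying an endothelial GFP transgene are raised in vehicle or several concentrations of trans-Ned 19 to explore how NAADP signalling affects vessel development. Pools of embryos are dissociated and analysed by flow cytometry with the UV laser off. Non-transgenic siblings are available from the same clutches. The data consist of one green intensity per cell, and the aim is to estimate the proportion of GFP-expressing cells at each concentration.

A cell's measured intensity is A + G + D, where A is autofluorescence, G is GFP and D is light from retained drug. Trans-Ned 19 can make D positive even without UV illumination. Support for this comes from one laboratory, so D must be measured locally.

A vehicle cutoff allows for A alone, whereas treated negative cells emit A + D. Let f be the fraction of them exceeding that cutoff, and p the true positive fraction. If all true positives exceed it, then

observed = p + (1 − p)f.

When D grows with dose, so does f, and the observed fraction rises reproducibly even if p is constant.

Holding f constant requires a cutoff that follows A + D. Non-transgenic siblings given the same dose and handling supply exactly that distribution. Therefore, treat siblings at every concentration, take each sample's 99.5th percentile, and apply it only to transgenic cells at that concentration.

Rearranging gives a cross-check for the vehicle gate, p ≈ (observed − f)/(1 − f), with f measured on treated siblings. If the siblings never shift, the cutoffs coincide and one gate suffices.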